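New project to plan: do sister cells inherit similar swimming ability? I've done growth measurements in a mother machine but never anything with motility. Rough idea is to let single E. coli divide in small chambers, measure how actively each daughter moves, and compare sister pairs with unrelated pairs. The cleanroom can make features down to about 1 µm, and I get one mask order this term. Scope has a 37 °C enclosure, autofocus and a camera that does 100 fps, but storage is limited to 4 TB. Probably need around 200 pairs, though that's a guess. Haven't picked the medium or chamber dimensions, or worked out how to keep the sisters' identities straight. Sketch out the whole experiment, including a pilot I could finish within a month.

I'd isolate one founder per chamber and film both daughters before they divide again. Sister similarity doesn't require knowing which is which, only separate tracks. Use motile MG1655 in tryptone broth at 37 °C.

Put 20, 40 and 60 µm chambers on the mask, about 3 µm deep, with 1 µm feed necks of several lengths to limit escape. Passivate with BSA and load dilute.

Check divisions every two minutes, then record 20 seconds at 50 fps, five and ten minutes afterwards. Cropped to 256 pixels square at 16 bits, 200 pairs take about 50 GB. Compare sisters' speed correlation against shuffled pairs matched for age and chip. Two hundred pairs detects correlations around 0.2.

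Spend week one on tracking and fabrication, week two on retention, and weeks three and four collecting 30 pairs. If cells escape, use sealed microwells.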